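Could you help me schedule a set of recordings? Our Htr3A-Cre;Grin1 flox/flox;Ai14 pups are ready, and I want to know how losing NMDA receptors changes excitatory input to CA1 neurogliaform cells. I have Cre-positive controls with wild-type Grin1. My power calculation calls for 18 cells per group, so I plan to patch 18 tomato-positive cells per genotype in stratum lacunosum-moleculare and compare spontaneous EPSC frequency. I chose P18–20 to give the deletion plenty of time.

Schedule about 36 mutant cells, or 72 if you need 18 with no NMDA current. With this driver, expect roughly a quarter of labeled cells to be null, a quarter reduced, and half to retain NMDA/AMPA ratios above 1. Pooling them could halve your effect. Waiting until P18 offers no advantage over P6–11, and the nearly complete loss obtained with Nkx2.1-Cre does not carry over.

After collecting spontaneous events, classify every cell. Under GABA receptor blockade, record the evoked AMPA peak at −70 mV, then block AMPA receptors and record the NMDA peak at +50 mV with the same stimulus. Verify some with AP5. Inspect absolute NMDA amplitudes too, since larger AMPA currents also lower NMDA/AMPA.

Split cells at your matched controls' minimum ratio, probably near 1, and plot frequency against ratio. Never classify by frequency here, because it is your outcome.

Keep the escapers and add unlabeled neurogliaform neighbors. If both resemble wild type while low-ratio cells differ, the effect is probably cell autonomous. These fractions rest on limited evidence, so revise the schedule after your first litters.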